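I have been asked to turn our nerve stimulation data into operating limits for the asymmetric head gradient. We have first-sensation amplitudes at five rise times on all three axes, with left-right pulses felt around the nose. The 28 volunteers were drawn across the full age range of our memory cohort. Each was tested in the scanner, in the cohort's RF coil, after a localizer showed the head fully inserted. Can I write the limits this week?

I would hesitate if these were bench numbers. The face-stimulating left-right threshold climbs steeply with footward displacement and with age, so unverified positioning or older volunteers can make it look too high even when the other axes hold up. But this axis was measured in the scanner, at an imaged full insertion, in people of the ages we will scan. Nothing has to be carried over from another setup. I will fit the responses as usual, set each limit our customary margin below the median, and submit the table this week.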